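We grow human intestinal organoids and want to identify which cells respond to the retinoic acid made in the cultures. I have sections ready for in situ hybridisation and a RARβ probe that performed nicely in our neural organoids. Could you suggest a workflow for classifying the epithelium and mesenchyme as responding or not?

Staining for RARβ alone is standard, but success in neural organoids doesn't establish sensitivity in intestinal cells. This gene can miss real activity, as in the late chick tailbud, where Crabp2 detects it.

Try targets with different response elements, including RARβ (DR5) and CRABP2 (DR1/DR2). Expose matched intestinal cultures to vehicle or to RAR and RXR antagonists, then process them side by side. For each compartment, retain whichever marker declines under blockade. Either could fail in your system, so leave a compartment unclassified if neither passes.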